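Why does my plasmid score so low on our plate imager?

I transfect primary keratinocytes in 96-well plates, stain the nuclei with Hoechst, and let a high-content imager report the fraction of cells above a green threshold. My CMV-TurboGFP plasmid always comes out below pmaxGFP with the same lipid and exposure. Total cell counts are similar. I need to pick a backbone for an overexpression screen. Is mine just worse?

Most people would first adjust the lipid dose or switch backbones, but you should first put the same GFP in both plasmids. An imager, like a cytometer, misses cells whose signal is lost in background. TurboGFP can give dimmer cells and fewer positives than its aggregating relative in pmaxGFP, even from the same backbone.

Clone your reporter into the kit backbone, matching its translation start context and position. On one plate, transfect equimolar amounts of your plasmid (A), this new construct (B) and pmaxGFP (C). Set the threshold with a nonfluorescent plasmid, hold the imaging settings constant, and repeat on other days.

For each plate, calculate A/B and B/C for positive fraction and cell intensity. Choose your backbone by A/B. If A and B tie below C, the reporter insert caused the gap. If A loses to B, investigate the promoter and intron.

The supporting evidence is limited, so rely on your own B/C for the reporter's contribution. Check whether intensities crowd the threshold, and don't infer poorer delivery without measuring uptake separately.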